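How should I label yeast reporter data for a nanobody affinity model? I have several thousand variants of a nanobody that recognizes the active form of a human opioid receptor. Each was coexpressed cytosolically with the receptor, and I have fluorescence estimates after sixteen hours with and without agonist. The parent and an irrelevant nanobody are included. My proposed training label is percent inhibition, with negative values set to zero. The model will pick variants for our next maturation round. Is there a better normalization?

Do not clip those values, since you could be labeling your tightest binders as failures. An active-state nanobody competes with G protein, but it can also apparently chaperone a poorly trafficked receptor to the yeast surface. Below saturation, the two effects roughly multiply: output ratio ≈ surface receptor ratio × fraction of signaling retained. Improved binding can therefore mean brighter cells, sometimes by more than tenfold. With other receptors, inhibition dominates.

Calculate (variant − background)/(irrelevant control − background) separately for each agonist condition, and preserve values on both sides of one. Then titrate agonist with the parent and any variants of known affinity, in the library vector, to establish which direction accompanies binding.

If they enhance, favor higher maximal output with unchanged basal output, and flag variants that brighten without agonist. If they inhibit, favor lower output. Retransform representatives and check an unrelated receptor, agonist-affinity shifts, and surface receptor levels.

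Support for enhancement is limited to one mutant receptor and a few related binders, with chaperoning only inferred. Check your labels against direct binding measurements before calling them affinity.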